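Read hastily, sequences of DNA repair fragments suggest that the cutting enzyme prefers certain bases. But fragments lacking an end adapter can still be amplified, probably from internal bases resembling it. Software trims those bases away, moving the apparent cut and inventing the preference.

My other reading was on fluorine-18 labeling. Heat and base, meant only to install the isotope, can also scramble an amino acid ester's handedness, so part of the product is its mirror image. In both cases, the workflow changes what is there to be counted.

Now for my scheduling.

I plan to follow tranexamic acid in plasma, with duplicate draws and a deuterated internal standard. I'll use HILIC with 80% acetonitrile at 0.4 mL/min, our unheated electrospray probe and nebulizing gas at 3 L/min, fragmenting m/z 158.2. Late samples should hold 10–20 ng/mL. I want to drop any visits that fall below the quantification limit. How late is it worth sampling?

My cutoff assumes that ionization yields a single species, yet any step that transforms molecules may divide them among several, leaving the expected one short. The spray is my PCR or labeling bath, and the drug carrying acetonitrile is my altered product. It won't be mistaken for anything, because I won't even record it. I'd just get a poor limit and cancel useful visits.

On an unheated probe, high nebulizing gas and fast flow push this drug almost wholly into [M+ACN+H]⁺, and hard drying may not bring 158.2 back. Unlike a truncated read, though, the adduct still holds the information I want. It may lower the limit about sixfold, although that estimate rests on signal-to-noise.

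I'll scan through the column at 75% acetonitrile, 0.1 mL/min and 1.5 L/min of gas. If the adduct dominates with strong drying, I'll quantify on 199.3 → 95.1 against the internal standard's adduct. I'll book the late visits once plasma spiked at 10 ng/mL gives accuracy within ±20% and a CV of at most 20%.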